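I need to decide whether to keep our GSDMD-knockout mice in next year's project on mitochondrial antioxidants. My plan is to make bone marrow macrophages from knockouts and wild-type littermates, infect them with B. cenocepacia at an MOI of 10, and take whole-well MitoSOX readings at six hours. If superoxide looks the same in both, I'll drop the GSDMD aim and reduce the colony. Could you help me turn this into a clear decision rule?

Each MitoSOX value is the combined fluorescence of whatever remains in a well after infection, staining and washing. By six hours, more of your wild-type cells will have lysed than your knockouts, so the values will come from populations in different states. They come out similar under these conditions, yet wild type reads higher when glycine reduces its lysis to roughly the knockout level. Your current rule could therefore end the aim on a result that doesn't establish GSDMD independence.

Base the decision on this experiment instead.

1. Split the macrophages from each mouse between medium with 5 mM glycine and medium without it. This is the change that matters most. Start glycine an hour ahead of infection and include it at every medium change.
2. Within each medium, leave some wells uninfected and infect the others at your MOI of 10. Reserve wells for complete detergent lysis.
3. Take supernatants for LDH at six hours. Percent release equals 100 × (sample − uninfected)/(fully lysed − uninfected). Verify that glycine has brought the genotypes together.
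4. Stain for 30 minutes with 2 µM MitoSOX in imaging solution at 37°C and 5% CO₂. After a PBS wash, measure at 510/580 nm in imaging solution.
5. Scale the signals to untreated cells. Use two-way ANOVA with Holm's adjustment to compare the genotypes in each medium.

In the proposal, show both media and call any separation in the protected wells a GSDMD-dependent difference under glycine. That wording matters for an antioxidant project, since keeping injured cells intact might itself extend their superoxide production.

Leave the colony as it is until you have both comparisons. If wild type exceeds the knockout under glycine with LDH matched, keep the mice and the aim, even if the unprotected wells look identical.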